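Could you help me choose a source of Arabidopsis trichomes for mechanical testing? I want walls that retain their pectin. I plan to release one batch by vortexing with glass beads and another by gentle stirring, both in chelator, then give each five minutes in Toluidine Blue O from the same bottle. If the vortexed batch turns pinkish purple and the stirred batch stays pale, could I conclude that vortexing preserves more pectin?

Most people would first suspect spoiled dye, but a bottle that colours one batch is working. My concern is that you would be comparing battered and unbattered material after a brief exposure to a probe. A probe reports only what it can reach, so the less permeable sample can seem to hold less target even when the amounts are equal.

Membrane biochemists meet something similar. A greasy inhibitor can look feeble against a transporter in one lipid mixture and potent in another, possibly because it penetrates the first poorly.

Your dye corresponds to their inhibitor, and the cell wall to their lipid layer. Beads probably damage the wall and speed entry. You would therefore underrate the pectin in the stirred batch, and might choose the more damaged cells for your mechanical tests.

So that result would not support your conclusion. Stirred trichomes need about an hour to develop the colour that vortexed ones show in five minutes. Mix 20 µL of each suspension with 20 µL of 0.02% dye and leave both in the dark for at least an hour. Stain separate aliquots with Ruthenium Red, which colours both kinds evenly. Since staining cannot exclude partial loss, measure pectin chemically if a modest difference would change your choice.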